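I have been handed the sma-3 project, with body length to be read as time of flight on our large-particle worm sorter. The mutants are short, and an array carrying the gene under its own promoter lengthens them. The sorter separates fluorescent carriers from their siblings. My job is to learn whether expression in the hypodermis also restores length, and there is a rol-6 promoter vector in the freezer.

I'll clone elt-3 first. Whatever instrument reads length, a Smad driven by rol-6 or dpy-7 can give no rescue, even though both promoters work in hypodermis. If my construct fails alone, I'll compare pharyngeal drivers (myo-2 plus marg-1) with and without it, scoring each line as 100 × (carrier mean / sibling mean − 1). Extra gain would suggest that the hypodermis contributes, so I can't exclude it before that test. Labs disagree about these promoters, so I'll run rol-6 alongside and check both against native-promoter rescue.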